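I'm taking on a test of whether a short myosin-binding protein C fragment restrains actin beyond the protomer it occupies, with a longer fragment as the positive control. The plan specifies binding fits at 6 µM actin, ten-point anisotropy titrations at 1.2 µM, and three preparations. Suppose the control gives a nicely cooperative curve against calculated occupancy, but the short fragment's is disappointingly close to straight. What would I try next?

Before collecting more spectra, I should ask which of my axes is actually measured. Occupancy would be borrowed from a fit made at another concentration. An empirical fit can go wrong outside its home conditions, and if it exaggerates the input, the response looks more gradual than it really is.

Some evidence, slender and without a mechanism, says this happens with these fragments. With actin diluted fivefold, one can bind around half the calculated amount while another obeys the calculation. My successful control therefore wouldn't vouch for the short fragment. A twofold overcount would roughly halve its fitted reach, perhaps from two protomers to one, and I'd dismiss real cooperativity.

My next experiment would be to measure both fragments' occupancy at 1.2 µM actin. In fact, I'll include it from the start. Reworking the depletion correction couldn't replace it, because neglected depletion would make me underestimate binding there. I'll use 200 µl reactions, reproduce the cuvette's label, phalloidin, buffer and temperature, and include all ten fragment concentrations.

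With the measured molecules per protomer, v, I'll fit the angular amplitude as θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 and θsat describe bare and saturated actin and n approximates the reach. I'll claim cooperativity only if that clearly beats a straight line.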